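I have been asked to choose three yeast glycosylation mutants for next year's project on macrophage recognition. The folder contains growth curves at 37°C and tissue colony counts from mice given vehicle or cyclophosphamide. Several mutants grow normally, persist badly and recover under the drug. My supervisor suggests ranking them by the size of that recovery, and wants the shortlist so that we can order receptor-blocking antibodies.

My shortlist is only useful if recovery reflects immunity. Cyclophosphamide can take about a degree off body temperature, and untreated mice get close to 38°C every night. A mutant that manages 37°C but stalls at 38°C could therefore top my ranking without being unusually visible to macrophages.

Before ordering, I will test every candidate beside its parent and complemented strain at our routine temperature and at 36, 37, 38 and 39°C. I need broth curves and dilution spots, three independent runs, and probe readings within 0.2°C of target. I will plot mutant growth rate over parent growth rate, refining any decline in half-degree steps.

I will also request light-phase and dark-phase core temperatures for both treatments. Candidates whose relative growth and viability hold steady across that span get priority. Any that fare worse at vehicle temperatures must wait until we see rescue in treated mice warmed to control temperatures, or after a verified macrophage depletion that causes no cooling. I won't discard them, because support for the cooling explanation is thin and both causes could operate.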